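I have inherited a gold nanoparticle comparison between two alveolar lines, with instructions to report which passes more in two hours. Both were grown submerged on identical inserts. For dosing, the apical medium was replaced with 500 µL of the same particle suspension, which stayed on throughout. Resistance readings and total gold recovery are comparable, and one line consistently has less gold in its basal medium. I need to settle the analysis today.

The liquid above cells sets both particle concentration and travel distance. That would concern me after a day at the air-liquid interface, when lines can have built layers differing severalfold in depth and the deeper one can mimic slow transport. My cultures, however, sat under the same 500 µL on identical inserts, so depth and starting concentration were matched by the pipette. There is no need for extra depth measurements. I will calculate basal gold as a fraction of applied gold, compare replicates, and report lower two-hour translocation for that line.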